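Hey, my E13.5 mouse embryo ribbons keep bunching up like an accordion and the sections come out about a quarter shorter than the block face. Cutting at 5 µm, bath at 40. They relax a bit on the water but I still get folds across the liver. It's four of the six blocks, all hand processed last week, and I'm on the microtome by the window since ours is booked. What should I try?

Try colder blocks and a fresh blade first. That's compression, usually from warm wax or a dull edge, and a window seat can be warm enough to cause it. Face the blocks, put them on wet ice for 15 to 20 minutes, shade the microtome and cut slowly and steadily, rechilling every ribbon or two. Trim away spare wax, keeping the top and bottom edges parallel.

Since it's an unfamiliar microtome, also check that the blade and block are clamped firmly and there's no wax behind the blade. Set the clearance angle to the holder's recommendation, often around 5 degrees, and adjust a degree at a time.

With only four of six affected, the other real possibility is underprocessing, as E13.5 liver is dense and slow to infiltrate. The quickest test is to cut a good and a bad block back to back, equally cold, on the same new blade. If both cut well, you're done. If both bunch, suspect the microtome and borrow ten minutes on your own. If only the bad one does, look for a soft, white or sunken centre, or a smell of xylene.

For those blocks, melt them down, give three 45 to 60 minute changes of fresh wax at 60°C, under vacuum if you can, and re-embed. If the tissue is still soft, water is probably left in it, so go back through xylene to fresh absolute ethanol, give three hour-long changes, then clear and infiltrate again. Try one before doing all four.

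For the remaining folds, float sections on room temperature water first, tease them flat, then transfer them on a slide to the bath at 42 to 44°C for about a minute. If you just need usable sections today, going up to 7 µm will reduce the compression.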